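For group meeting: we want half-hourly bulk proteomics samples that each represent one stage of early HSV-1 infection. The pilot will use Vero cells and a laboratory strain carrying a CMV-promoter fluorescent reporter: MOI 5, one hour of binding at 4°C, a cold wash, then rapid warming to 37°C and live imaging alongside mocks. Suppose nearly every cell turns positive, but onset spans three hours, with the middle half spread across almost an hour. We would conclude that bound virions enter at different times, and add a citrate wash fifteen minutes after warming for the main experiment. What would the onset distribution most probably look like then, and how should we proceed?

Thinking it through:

Does a three-hour spread show that entry is staggered? Not by itself. Fluorescence appears only after capsid transport, genome release, transcription, translation and fluorophore maturation. The signal must then cross a detection threshold. Cells entered at the same instant could still light up far apart. At MOI 5 they receive different numbers of genomes, and they differ in cell cycle state and CMV promoter activity.

How much could entry contribute? Prebound HSV-1 penetrates Vero cells quickly, largely within the first few tens of minutes. With several infectious virions per cell, the first usually gets in sooner still. That seems too fast to explain hours of spread. Could uneven warming do it? Rapid warming makes that unlikely.

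So what would citrate change? It inactivates virions still outside at fifteen minutes. It does nothing to align later steps. It also lowers the number of genomes delivered, which tends to delay expression and make it more variable. Some late cells might drop out altogether, which could look like tightening if I counted only positives.

Is a dark cell necessarily at an earlier stage? No. It may already be making viral immediate early proteins while its reporter lags. The pilot could therefore misstate the spread that matters for proteomics.

I am fairly confident that onset would stay about as broad, with the middle half still spanning roughly an hour. It may shift slightly later, with fewer positive cells. I would not adopt citrate as the fix. I would keep the cold binding protocol and treat the half-hourly samples as overlapping mixtures of stages. Before the main run, I would compare citrate and control washes in one imaging pilot, counting cells that never turn positive. I would also stain parallel wells for ICP4 and ICP8 at each harvest to measure the mixture. Harvest time alone is unlikely to give you one stage per sample.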